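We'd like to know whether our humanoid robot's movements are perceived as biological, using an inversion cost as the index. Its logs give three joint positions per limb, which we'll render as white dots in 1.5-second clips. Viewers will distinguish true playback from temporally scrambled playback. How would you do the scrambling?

Start with what your comparison stimulus will leave unbroken. Where both candidates seem alive, making life harder to see may do little to the choice between them. Shifting the robot's limbs whole could leave two humanlike figures, erase the cost, and get good movement dismissed as mechanical.

Something like this probably explains why, for human fights shown in short-lived dots, whole-limb shifts give an inverted-to-upright threshold ratio near one, while shifts within limbs give about two. A lone robot may differ, so pilot both, with a recorded person as a reference.

Make desynchronizing the joints within limbs your main test. Display three limbs, choose three random time offsets, and reuse them on every limb, one per joint in shuffled order. For the control, move each entire limb by one of them. Measure thresholds separately by orientation. If the pattern carries over, only the main test should show a cost.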